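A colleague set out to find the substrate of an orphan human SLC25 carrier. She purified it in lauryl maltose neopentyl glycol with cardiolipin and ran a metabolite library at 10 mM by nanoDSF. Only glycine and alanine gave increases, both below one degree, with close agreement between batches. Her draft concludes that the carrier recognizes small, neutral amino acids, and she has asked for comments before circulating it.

The shifts are probably real, but the conclusion does not follow. Glycine and alanine can stabilize detergent-purified carriers by about half a degree to a degree at just 10 mM, whatever those carriers transport. Agreement between batches establishes precision. The resemblance between the hits could reflect a shared nonspecific effect, and the inactive compounds say nothing about whether these two would also stabilize another protein. That is the missing experiment, and I suggest running it as follows.

1. Obtain several family members whose known substrates are unrelated to the hits, such as the oxoglutarate, phosphate and ADP/ATP carriers.
2. Put them in the orphan's buffer, detergent and lipid wherever they tolerate it.
3. Melt every protein without additive and with each amino acid at 10 and 50 mM. A larger response at 50 mM settles nothing alone, since nonspecific stabilization can also increase with dose.
4. Calculate ΔTm = Tm(with compound) − Tm(without compound) for each protein, estimating uncertainty from independent purifications.
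5. Compare the proteins at each concentration instead of applying a fixed threshold. Prioritize a compound that shifts the orphan and leaves the others within error. One that moves them all similarly is probably nonspecific. Some carriers do transport these amino acids, so an orphan response well above the rest still merits attention.
6. Test surviving candidates for transport in liposomes, because a selective shift supports only binding. If reconstitution fails, look for genetic or metabolomic support.

The evidence for this background effect covers few carriers, and its mechanism is unsettled. The comparison will show how large it is in this detergent.

Meanwhile, the claim about small, neutral amino acids should come out, and the library should be extended. The draft could read: "Glycine and alanine produced small shifts compatible with nonspecific stabilization. No convincing substrate candidate emerged."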